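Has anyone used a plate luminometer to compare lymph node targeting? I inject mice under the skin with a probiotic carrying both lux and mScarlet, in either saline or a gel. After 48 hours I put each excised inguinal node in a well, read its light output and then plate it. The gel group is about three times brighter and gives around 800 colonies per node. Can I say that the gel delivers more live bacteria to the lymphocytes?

You cannot say that yet. The luminometer sums light from everything in the well, including the capsule and attached lymphatics, and your plates pool the same material. Their agreement therefore says nothing about entry. Hundreds of colonies, even a thousand, can come from bacteria that sit almost wholly outside the lymphoid tissue. That figure is only thinly established, so measure the split for both formulations.

1. Keep one set of animals for light and colony readings, and add another for histology. Harvest the histology nodes with their neighboring tissue intact.

2. Give them 24 hours in 4% paraformaldehyde followed by 24 hours in 30% sucrose, all at 4°C. Embed, freeze and take 10 µm sections along the long axis at multiple levels.

3. Budget sections using the group with fewer colonies. If a node holds N bacteria and you examine a fraction f, you should find about N × f. Random scattering leaves an exp(−N × f) chance of finding nothing, and clumping makes that worse. Cut through the whole node if necessary.

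4. Mark B zones with B220, T zones with CD3 and nuclei with DAPI, keeping the mScarlet channel free.

5. Acquire a mosaic of each complete section and its fringe at around 40×. Log every intact bacterium under outside tissue, capsule or subcapsular sinus, B zone or T zone. This step decides the matter, because handpicked fields cannot give the distribution. Report the counts and the lymphoid fraction per mouse.

6. Set background using animals injected with nonfluorescent bacteria, and confirm that colonies grown without selection still fluoresce. If you verify identity with an antibody, remember that it detects fragments too.

If cultures are positive and the gel raises B-zone and T-zone counts after you correct for the fraction imaged, your claim has support at 48 hours, though a fluorescent cell is not necessarily living. If the extra bacteria lie around the edge, you have shown only greater drainage to the node.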